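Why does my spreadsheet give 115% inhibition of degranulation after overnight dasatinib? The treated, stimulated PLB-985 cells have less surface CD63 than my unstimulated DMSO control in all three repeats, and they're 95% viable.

Your spreadsheet is probably right. The usual formula is 100 × (stimulated DMSO − stimulated drug) / (stimulated DMSO − resting DMSO), which exceeds 100% whenever treated cells fall below the resting control. Most likely, overnight dasatinib both blocks the response and lowers baseline surface CD63, by suppressing background activation or changing CD63 expression or trafficking.

Next time, include unstimulated cells given the same overnight dasatinib. Subtract each treatment's own baseline, then calculate 100 × (1 − rise with drug / rise with DMSO). Add a 30 minute pretreatment too, which is a cleaner test of signaling. If only the overnight baseline drops, check total CD63 in permeabilized cells, plus CD11b and scatter, to see whether expression, differentiation or cell size has changed.

For now, report the fluorescence values and describe the result as suppression below the resting control, without capping it at 100%.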